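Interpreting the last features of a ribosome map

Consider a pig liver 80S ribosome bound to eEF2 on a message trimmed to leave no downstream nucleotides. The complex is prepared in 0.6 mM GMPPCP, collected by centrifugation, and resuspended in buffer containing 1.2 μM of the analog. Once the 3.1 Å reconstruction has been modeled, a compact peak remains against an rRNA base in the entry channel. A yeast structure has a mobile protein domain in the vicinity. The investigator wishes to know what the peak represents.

Begin with the assembly recipe, and make its concentrated nucleotide the first candidate. Trimming the message exposes surfaces that normally bind RNA, and GMPPCP may lodge there and persist through centrifugation. The apparent 500-fold dilution is no safeguard. The true concentration is approximately the buffer concentration plus the assembly concentration multiplied by the fraction of final volume carried over. A hypothetical 5% gives about 31 μM.

Next, measure the peak against a known nucleotide in the same map. A nucleoside triphosphate weighs about 0.5 kDa, while a 70-residue domain weighs about 8 kDa and should display secondary structure. Proximity in yeast cannot make up that difference. Protein or RNA does come first for density that is domain-sized or attached to a chain.

For a separate peak of the right size, fit GMPPCP even if eEF2 already contains it. Expect a stacked base and phosphates near positive charges. Compare alternative additives and ions by refining in one half-map and validating in the second.

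Describe a convincing fit as consistent with GMPPCP and probably a product of preparation at 0.6 mM, with no biological role implied. Leave an unconvincing peak unassigned. The frequency of this effect is unknown, and withholding or changing the nucleotide is the direct check.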